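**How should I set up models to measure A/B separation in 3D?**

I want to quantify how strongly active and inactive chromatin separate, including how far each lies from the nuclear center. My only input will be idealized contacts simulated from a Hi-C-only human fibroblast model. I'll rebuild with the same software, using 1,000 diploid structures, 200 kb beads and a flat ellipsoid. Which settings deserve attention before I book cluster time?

**Best answer**

Watch the minimum probability for contacts between chromosomes. Set it separately from the intrachromosomal minimum and bring it down to about 0.002. Get there in rounds, adding the likeliest contacts first and converging after each round. Keep going even when the current restraints are all met.

A conventional noise filter near 1% would weaken the very segregation you want to measure. Even 0.008 gives distorted radial positions in your setup, because the many contacts found in just a few structures act together to constrain chromosome placement.

Is this sure to work? For the simulation you describe, you can rely on 0.002 recovering reference radial positions and preserving segregation better than higher cutoffs, though it isn't a known optimum. On experimental Hi-C, it is only worth trying, since random ligation and counting noise affect those contacts most. There you would build at 0.008 and 0.002, change nothing else, and judge both against unfitted imaging or lamin DamID.

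For your simulated map, book enough time to reach 0.002 and measure separation there.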